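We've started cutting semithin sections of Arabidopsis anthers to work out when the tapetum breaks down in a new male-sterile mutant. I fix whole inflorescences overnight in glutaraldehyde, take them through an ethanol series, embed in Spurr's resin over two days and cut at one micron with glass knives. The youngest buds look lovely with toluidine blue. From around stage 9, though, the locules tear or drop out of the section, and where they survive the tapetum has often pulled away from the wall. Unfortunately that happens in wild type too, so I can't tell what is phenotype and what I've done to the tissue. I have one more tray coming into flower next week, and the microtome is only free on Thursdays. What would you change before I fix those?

I'd change infiltration first, since older buds trap air and resist resin. The detached tapetum probably reflects poor fixation or shrinkage.

1. Separate and stage the buds, opening the sepals from stage 9 onward.
2. Gently vacuum infiltrate with 2.5% glutaraldehyde, 2% formaldehyde and 0.02% Triton in 50 mM phosphate, pH 7.2, until they sink. Refrigerate overnight, then postfix in 1% osmium if available.
3. Dehydrate in 10% steps, finishing in dry acetone.
4. Give 25, 50 and 75% resin half a day each, then pure resin three days, rotating and changing daily. Cure by Wednesday.

Embed some buds in Technovit 7100 as a fallback, since it penetrates easily, and hold spares in fixative. Cut wild type first, trying two microns if it tears. Its tapetum normally degenerates around stages 10 to 11 of anther development.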